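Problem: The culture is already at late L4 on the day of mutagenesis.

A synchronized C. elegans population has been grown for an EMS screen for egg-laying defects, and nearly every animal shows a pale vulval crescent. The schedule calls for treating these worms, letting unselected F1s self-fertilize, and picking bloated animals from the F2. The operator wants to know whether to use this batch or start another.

Action: Use this batch. Older parents cause trouble when dominant mutants are chosen by their F1 phenotype. An EMS lesion may then become fixed only in the F1 embryo, producing an animal that looks mutant although its germline may be normal. Such screens call for parents at about L2.

Here the animals are picked in the F2, so their mutations have already passed through an F1 germline. Late L4 remains the standard stage for this design. Treat today, single the bloated F2s, and confirm the defect in their offspring as usual.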